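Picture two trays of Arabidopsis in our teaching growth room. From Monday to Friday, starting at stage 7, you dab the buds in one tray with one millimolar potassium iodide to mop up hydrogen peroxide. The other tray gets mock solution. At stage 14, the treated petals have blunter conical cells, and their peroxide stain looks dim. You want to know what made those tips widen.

Petals repeatedly given iodide tend to gain superoxide signal as they lose peroxide. Your stain has therefore told you only half the story. Put sibling petals in forty micromolar dihydroethidium for half an hour to see superoxide. Expect the treated ones to glow more, so set your gain on them and leave it there. For each dye, subtract background and divide treated by mock. Labs don't all agree on this rise, so check yours. If it's there, those blunt tips could come from lost peroxide, extra superoxide or both.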